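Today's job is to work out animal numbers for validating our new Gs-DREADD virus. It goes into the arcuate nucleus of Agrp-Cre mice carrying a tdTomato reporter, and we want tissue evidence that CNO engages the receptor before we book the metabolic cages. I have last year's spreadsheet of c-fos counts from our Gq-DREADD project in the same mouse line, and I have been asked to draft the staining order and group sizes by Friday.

I should make phosphorylated CREB (pCREB) the primary endpoint and size the groups on that. In AgRP neurons, Gs can raise pCREB and sustain feeding for days with no detectable c-fos response, while Gq induces c-fos without detectably raising pCREB. CREB regulates Fos, but its phosphorylation does not guarantee induction. Last year's spreadsheet could therefore promise tens of percentage points where I should expect about zero, and I might reject a good virus.

I need a pilot, perfused two hours after 1 mg/kg intraperitoneal CNO, with saline-treated receptor mice and CNO-treated reporter-only mice as controls. Fasting raises pCREB, so I will use fed animals soon after lights-on.

Each mouse's score is 100 × pCREB-positive tdTomato cells / all tdTomato cells. From the group difference Δ and between-mouse standard deviation σ, I need about 16(σ/Δ)² + 1 mice per group for 80% power at two-sided α = 0.05.

The evidence for this split between markers is thin, so I will also pilot c-fos, without excluding any mouse for lacking it.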